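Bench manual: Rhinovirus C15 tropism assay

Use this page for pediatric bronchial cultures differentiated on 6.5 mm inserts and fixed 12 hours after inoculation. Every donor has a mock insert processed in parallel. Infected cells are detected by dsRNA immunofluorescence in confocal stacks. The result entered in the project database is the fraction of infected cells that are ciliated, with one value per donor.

Counting acetylated α-tubulin tufts is customary, but it undercounts here, because infected ciliated cells can lose that apical signal while retaining FOXJ1.

1. Include FOXJ1 in the stain, since its level stays roughly steady at 12 hours.
2. Class dsRNA-positive cells with FOXJ1-positive nuclei as ciliated, tufted or not, and divide by all scorable infected cells.
3. Describe cilia in their own column, because infection changes them.
4. Confirm that bare FOXJ1-positive cells are more frequent among infected cells than in mocks. Immature cells look similar, and not every lab sees this effect.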